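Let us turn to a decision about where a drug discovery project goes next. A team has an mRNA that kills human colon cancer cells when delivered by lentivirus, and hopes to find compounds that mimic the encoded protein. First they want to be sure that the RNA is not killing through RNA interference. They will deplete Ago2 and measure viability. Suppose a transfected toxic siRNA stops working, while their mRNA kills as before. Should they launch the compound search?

That result would not justify it. In human colon cancer cells, taking away Ago2 shuts down killing by transfected seed-acting siRNAs, and shRNAs made from a vector carry on killing. Apply the team's reasoning to one of those hairpins and you would declare that it, too, has nothing to do with RNAi. They could spend a year imitating a protein that plays no part in the effect.

What they need is a seed-acting control that is made inside the cell the way their mRNA is. Different labs get different answers here, which is why you run that control in your own cells.

Here is how. Reverse-transfect 150,000 cells per well, in 24-well plates, with 25 nM of an Ago2 or control siRNA pool. Wait 48 hours, then add virus in 8 µg/ml polybrene. You have four arms: the mRNA and the empty vector, each at half the volume, and shL3 and a scrambled hairpin, each at MOI 3. Two to three days later, start 48 hours in 2 µg/ml puromycin, and then reseed in quadruplicate. Alongside, give depleted and control cells 10 nM seed-acting or non-targeting siRNA. Blot for Ago2 96 hours after the first transfection. Image every four to six hours, and measure ATP 96 hours after the siRNA challenge, or 120 hours after reseeding for the viruses.

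Now, which wells do you look at first? You look at shL3. If depletion protects those cells, the mRNA's continued killing becomes real evidence against RNAi, and the case for the protein improves. But you should expect shL3 to go on killing, and then the experiment has neither excluded nor established RNAi. On that result, the team should hold the compound search and test whether an untranslatable version of the mRNA still kills.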